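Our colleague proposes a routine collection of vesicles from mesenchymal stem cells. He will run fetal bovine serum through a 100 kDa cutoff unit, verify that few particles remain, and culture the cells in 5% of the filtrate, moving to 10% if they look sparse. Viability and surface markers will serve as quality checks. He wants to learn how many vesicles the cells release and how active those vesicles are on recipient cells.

The serum preparation should change. The membrane retains close to 90% of serum protein together with the particles, and stem cell growth slows in 5% filtrate. Going to 10% may not rescue it. That concentration can support adipose cells, but cord-derived cells still grow more slowly and are less immunomodulatory, with viability and markers that look normal. All his checks could therefore pass in an impaired culture. Whether the cells are missing growth factors, as seems plausible, or some other large component, he needs a preparation in which they grow properly.

I recommend precipitation with polyethylene glycol (PEG). It matches filtration at about 95% particle removal, retains around four times as much protein, and sustains adipose stem cell growth with a larger harvest. He should stir 10 mL of 50% w/v PEG 6000 into 40 mL of serum and refrigerate it at 4°C overnight. The next morning, he should spin it for 30 minutes at 1,500 × g, sterile-filter the supernatant and supplement his medium with 5%. That amounts to 4% original serum, which his comparisons must take into account, and at most 0.5% PEG.

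The most important addition to his checks is a cell count. For every lot, he should set up untreated, ultrafiltered and PEG-treated serum side by side at his working concentration and count cells on his collection day. Each medium should also be incubated without cells, so that he can see how far the conditioned particle count exceeds background. His recipient cells need a PEG-only treatment, since carried-over polymer could affect the result, and he should not take unchanged vesicle formation, cargo or uptake for granted.

If growth suffers or PEG alone moves the assay, he should ultracentrifuge serum diluted to 25% at 120,000 × g for 18 hours and accept about four times the background. If both checks pass, he should collect in PEG-treated serum.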